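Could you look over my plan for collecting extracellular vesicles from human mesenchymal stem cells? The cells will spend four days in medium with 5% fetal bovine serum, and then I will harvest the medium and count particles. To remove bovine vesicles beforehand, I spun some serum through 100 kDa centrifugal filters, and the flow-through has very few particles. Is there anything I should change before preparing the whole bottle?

A 100 kDa membrane holds back most serum protein, including growth factors, so cells fed the flow-through can grow slowly while looking viable. Polyethylene glycol (PEG) precipitation clears particles about equally well and leaves roughly four times as much protein.

Add 25 mL of sterile 50% w/v PEG 6000 per 100 mL of serum, giving 10%. Incubate overnight at 4°C, spin at 1,500 × g for 30 minutes, and use the sterile-filtered supernatant at 5%. Evidence for this recipe is limited, so compare four-day cell counts against equally diluted untreated serum.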